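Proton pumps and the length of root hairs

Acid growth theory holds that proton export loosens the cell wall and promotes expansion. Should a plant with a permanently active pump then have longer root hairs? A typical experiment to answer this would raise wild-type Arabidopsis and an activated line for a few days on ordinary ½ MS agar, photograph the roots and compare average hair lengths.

Grow both genotypes on two media, one with the customary 0.5 g/L MES and one with 10 mM. Start each at pH 5.7, match potassium, and measure completed hairs on seedlings of a single age. Test the interaction of genotype and buffer, treating seedlings or plates as replicates.

One medium is inadequate because the root alters it. Young seedlings with C-terminally truncated AHA2 acidify the customary agar and produce shorter hairs than wild type. With the stronger buffer, they produce longer ones.

Can stronger buffer be relied on to expose a gain? Not in every system. The pattern holds for AHA2 truncations in Col-0 on ½ MS agar with 1% sucrose, at 3.5 days on weak buffer and 2.5 days on strong. Other ages, buffers, species and means of activation need their own check.

If the genotype gap is unaffected, verify the buffering with a root-surface pH microelectrode and then investigate other causes. If it contracts or inverts, present both media and describe the phenotype as conditional on buffering.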